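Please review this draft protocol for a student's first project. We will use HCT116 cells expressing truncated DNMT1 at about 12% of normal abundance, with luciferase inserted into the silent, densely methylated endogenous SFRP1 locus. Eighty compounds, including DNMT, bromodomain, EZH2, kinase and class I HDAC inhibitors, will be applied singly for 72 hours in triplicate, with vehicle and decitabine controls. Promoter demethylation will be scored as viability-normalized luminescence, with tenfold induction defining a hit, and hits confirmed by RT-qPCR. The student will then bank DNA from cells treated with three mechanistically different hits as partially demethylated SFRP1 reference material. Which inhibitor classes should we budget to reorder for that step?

The banking step needs DNA that has lost methylation, whereas the screen measures expression. Viability normalization and a tenfold threshold deal with modest differences in cell number, and RT-qPCR excludes luciferase stabilization. None of these shows that a methyl group has been lost.

Expression would be a fair proxy if demethylation were the only way to activate this promoter. In ordinary HCT116 cells that is a reasonable approximation, since densely methylated genes respond poorly to chromatin inhibitors alone. These cells, however, have only about 12% of normal DNMT1, and partial DNMT1 loss can sensitize silent genes to a second intervention. DNMT1 also helps recruit repressors, so the locus may remain methylated while its silence depends more heavily on deacetylation. A class I HDAC inhibitor applied singly could then behave like a combination treatment, raising a near-zero baseline tenfold with methylation intact. It would pass RT-qPCR and be banked under the wrong label.

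EZH2 inhibitors might likewise relieve repression, although 72 hours is short for their action. Bromodomain inhibitors more often reduce transcription, and kinase inhibitors would act indirectly. Some compound could lower the remaining DNMT1 enough to cause real demethylation, but luminescence could not distinguish that case. Requiring three different mechanisms therefore actively favours unsuitable samples.

DNMT inhibitors have a direct route to the required material. Seventy-two hours allows roughly three divisions at doses that preserve growth, enough for substantial passive methylation loss. Decitabine and azacitidine trap the enzyme after incorporation into DNA, while non-nucleoside DNMT1-selective inhibitors block it without incorporation.

Budget to reorder only DNMT inhibitors, and drop the requirement for three different mechanisms, because hits from the other classes carry a substantial risk of yielding reference DNA that is still densely methylated. Before labelling any preparation as partially demethylated, measure its SFRP1 promoter methylation against vehicle by quantitative bisulfite sequencing.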